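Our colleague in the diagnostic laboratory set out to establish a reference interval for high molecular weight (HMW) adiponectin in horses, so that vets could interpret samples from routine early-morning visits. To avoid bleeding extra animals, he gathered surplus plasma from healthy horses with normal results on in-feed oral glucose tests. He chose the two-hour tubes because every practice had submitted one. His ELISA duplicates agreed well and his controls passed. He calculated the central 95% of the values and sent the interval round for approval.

Rebuild the interval from blood drawn before the glucose meal. The assay work is sound, but these tubes represent a different state from the one in which patients will be sampled. Two hours after eating glucose, horses commonly have HMW concentrations some 20 to 50% above resting, even though total adiponectin shows little change. An interval built on those values is likely to sit too high, so healthy resting horses could be flagged as low. Selecting horses with normal insulin results offers no protection, because the rise does not appear to depend on insulin status.

Start with the submission forms and establish when each stored tube was drawn relative to feeding. Keep pre-meal samples from horses that had gone at least three hours without hay or concentrates, and leave out those with unknown histories.

To make up the numbers, ask practices to follow that same feed restriction and take adiponectin with baseline insulin and glucose immediately before the test meal. Their second draw, at two hours, is for insulin and glucose. Recalculate the limits from the resting samples alone.

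For horses with both tubes, calculate the two-hour value minus the pre-meal value and assess the differences with a Wilcoxon signed-rank test. Comparing their size with the width of the interval will show how much the choice of tube mattered here. It will not supply a conversion factor. Roughly one horse in three shows no increase, and the response varies with sex and size, so the spread can change as well as the centre.

Finally, print the collection conditions on the request form, and state that post-test samples cannot be read against the interval, since a low horse could pass as normal. Ask for sampling before grain or lush grass as well. Evidence on ordinary feeds is thin, but very high-carbohydrate meals may also raise the value.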